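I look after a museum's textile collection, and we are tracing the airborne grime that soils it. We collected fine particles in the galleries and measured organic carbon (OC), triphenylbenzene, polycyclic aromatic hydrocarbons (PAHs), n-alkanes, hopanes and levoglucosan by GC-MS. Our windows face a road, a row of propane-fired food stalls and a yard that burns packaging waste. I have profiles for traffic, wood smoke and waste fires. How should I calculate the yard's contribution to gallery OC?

Add a profile for the stalls' propane before fitting anything, borrowing one for natural gas if necessary. Such burners have no unique tracer and release little OC, yet that OC can be loaded with PAHs. Without their profile, the calculation may blame the yard for those PAHs and for all the carbon that would accompany them in waste smoke. Triphenylbenzene can be outvoted by the other fitted compounds.

Solve C_i = Σ_j F_ij S_j by uncertainty-weighted least squares, with C as measured markers, F as marker-to-OC ratios and S as each source's OC. Divide waste OC by measured OC, remembering that this includes any other waste fires nearby.

Now remove propane alone and compare every contribution. Waste might grow by something like half and unexplained carbon might fall, with almost identical fit statistics. I know of no validation in galleries, so rely on your own comparison, watching for overpredicted triphenylbenzene.

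Retain propane unless it explains little of every fitted marker, and quote that result with a range from alternative waste and wood profiles.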